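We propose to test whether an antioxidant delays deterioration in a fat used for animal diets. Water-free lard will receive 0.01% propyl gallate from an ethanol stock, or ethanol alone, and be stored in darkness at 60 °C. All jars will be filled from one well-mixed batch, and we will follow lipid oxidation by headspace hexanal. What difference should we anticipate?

Reviewer's comment. Unequal starting freshness would be the common objection, but a single mixed batch answers it. A subtler question arises whenever a scavenger is expected to inhibit: could it produce the very species that drives the process? In starved U2OS cells, propyl gallate increases filopodia, probably because it changes superoxide into H₂O₂, which the cells use as a signal. It takes catalase, which cancels the increase, to expose that dependence.

For that to happen, the scavenger's product must drive the measured process better than what it consumes. In dry lard the reverse holds. Oxidation is a chain reaction carried by lipid peroxyl radicals, and propyl gallate donates hydrogen to them, leaving a stabilised radical that propagates the chain poorly. This is its textbook use, at an ordinary dose. Anticipate a longer lag before hexanal rises, and proceed with the two groups proposed.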